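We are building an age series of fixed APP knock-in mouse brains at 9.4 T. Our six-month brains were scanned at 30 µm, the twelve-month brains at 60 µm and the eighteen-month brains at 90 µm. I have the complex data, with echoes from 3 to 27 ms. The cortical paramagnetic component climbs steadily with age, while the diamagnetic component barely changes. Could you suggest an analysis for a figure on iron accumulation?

Most people would first resample the finished maps onto one grid and fit an age trend. That leaves the reconstruction bias intact. In amyloid-bearing cortex, larger voxels push DECOMPOSE-QSM's paramagnetic component (PCS) upward and its diamagnetic magnitude (|DCS|) downward. Because your voxels grow with age, they could create the apparent iron gain and conceal a diamagnetic increase.

1. Denoise the complex data and retain the same echoes throughout, at about 3–15 ms.
2. With the field of view fixed, crop six-month k-space to 45, 60 and 90 µm, and twelve-month k-space to 90 µm.
3. Run every dataset through unwrapping, background removal, per-echo inversion and decomposition, keeping kernels the same size in millimeters.
4. Measure PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) in matching cortex, avoiding vessels and artifacts.
5. Fit the age trend using only the 90 µm results.

Also plot the six-month values against voxel size. This bias is only sparsely characterized and may vary with plaque burden, so do not use that curve to correct older brains. If the PCS trend survives, check it with ferritin staining.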